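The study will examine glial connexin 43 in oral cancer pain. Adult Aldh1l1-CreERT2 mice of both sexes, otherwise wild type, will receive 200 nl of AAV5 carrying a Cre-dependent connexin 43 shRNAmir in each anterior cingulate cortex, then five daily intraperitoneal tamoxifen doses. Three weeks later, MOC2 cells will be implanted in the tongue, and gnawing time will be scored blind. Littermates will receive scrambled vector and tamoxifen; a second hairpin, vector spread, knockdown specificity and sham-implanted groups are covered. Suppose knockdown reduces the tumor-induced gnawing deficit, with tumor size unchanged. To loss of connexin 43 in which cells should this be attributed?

Attribution depends on where three conditions coincide: Cre activity, presence of the vector, and expression of connexin 43. Aldh1l1-CreERT2 is active in astrocytes throughout the central nervous system, and intraperitoneal tamoxifen will also reach Aldh1l1-expressing cells outside it, including hepatocytes and potentially peripheral glia. That breadth would matter with a floxed Gja1 allele, because trigeminal satellite glia and brainstem astrocytes could both influence tongue pain. These mice, however, have wild-type connexin alleles, so Cre alone removes nothing. Knockdown requires the locally delivered hairpin.

The next consideration is whether the vector could reach those other populations. A 200 nl parenchymal injection should remain largely regional, and spread is already being assessed. Any axonal transport of AAV5 would chiefly deliver it to projecting neurons, which lack the driver. Meaningful transduction of glia in the trigeminal ganglion is implausible from this site and volume, and the MOC2 cells arrive weeks later carrying neither vector nor Cre.

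Within the cortex, connexin 43 is predominantly astrocytic. Slight Cre-independent expression in neurons would find little target in the adult, while vascular and meningeal cells that do express the protein are unlikely to combine efficient transduction with recombination. The planned specificity measurements address this directly, and the second hairpin guards against silencing of an unrelated transcript. Neighbouring neurons may well change their activity, but that would be a consequence of the knockdown in astrocytes.

An apparent benefit might also arise without any change in the response to the tumor. Tamoxifen, Cre activation and surgery are shared with the scrambled littermates, however, and the three-week interval allows acute drug effects to subside. Sham-implanted groups would expose a general change in gnawing, and equal tumor size argues against a reduced mechanical burden.

The improvement should therefore be attributed to loss of connexin 43 in transduced astrocytes of the anterior cingulate cortex. Confidence in this reading is high, because the injection supplies the regional restriction and the driver supplies the cell type, and the design needs no additions.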